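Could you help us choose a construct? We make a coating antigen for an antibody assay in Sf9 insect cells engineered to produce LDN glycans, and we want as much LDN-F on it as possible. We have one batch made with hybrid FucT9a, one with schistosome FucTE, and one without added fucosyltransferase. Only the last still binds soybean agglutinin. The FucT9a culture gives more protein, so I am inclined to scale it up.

Calling the two enzymes equivalent could leave you coating plates with the wrong glycan. Antennae without GalNAc escape this lectin just as LDN-F does. In plants, FucTE yields mostly LDN-F, whereas FucT9a yields less, plus considerable fucosylated terminal GlcNAc. This is known only semiquantitatively for one carrier and host, and insect cells may differ.

1. Compare all three batches on an anti-LDN-F blot, using it only to rank them.
2. Take mass spectra of PNGase A-released glycans before and after treatment with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Confirm complete digestion of the control's antennae.
3. Assign the survivors. For anthranilic acid labels in negative mode, m/z is about 1030 + 203 × antennary HexNAc residues + 146 × fucoses, since your cores lack xylose. With one core fucose, fucosylated GlcNAc falls at 1525 and single LDN-F at 1728. Both resist digestion, so the 203 Da gap is what separates them.
4. Express each as a fraction of total glycan intensity after digestion, and check the order against the blot.

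Choose the construct by its LDN-F share, and list fucosylated GlcNAc separately.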